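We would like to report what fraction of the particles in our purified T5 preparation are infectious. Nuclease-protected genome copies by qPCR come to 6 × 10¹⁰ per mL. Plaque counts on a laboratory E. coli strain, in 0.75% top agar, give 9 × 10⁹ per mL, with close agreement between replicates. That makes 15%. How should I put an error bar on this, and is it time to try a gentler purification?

Retiter the preparation in 0.3% ordinary agar before you calculate an interval or alter the purification. A 0.75% overlay can miss enough plaques to make your numerator severalfold too small, so the apparent damage could come largely from the plates. Replicates share that bias, however well they agree. Avoid substituting agarose, which at equal dilution can lower counts and shrink plaques to half the width or less.

The size of this effect is not established across phages, so measure it. Pour duplicate 0.2%, 0.3% and 0.5% agar overlays on 1.5% bases from a shared dilution series, in three independent runs. Match the host density, layer volume and incubation. Compute PFU/mL as count / (mL plated × dilution), locate the range where softer gel adds no further plaques, and keep its softest reliably countable overlay.

With that overlay, subtract log genome concentration from log titer for each independent pair of assays. Calculate the mean and its t interval, then back-transform. Report this as PFU per genome, stating the recipe, because even a plateau may leave some infectious particles undetected.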